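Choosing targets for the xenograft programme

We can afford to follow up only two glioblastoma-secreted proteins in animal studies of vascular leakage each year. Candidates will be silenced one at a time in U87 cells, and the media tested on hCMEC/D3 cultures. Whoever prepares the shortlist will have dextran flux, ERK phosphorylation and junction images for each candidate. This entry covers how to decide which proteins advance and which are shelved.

Shelve no candidate until its knockdown and control media have been compared both undiluted and at a shared dilution, beginning with 1:20. Full-strength medium may disguise the loss of a real contributor, so a shortlist built on it alone could omit a useful target.

1. Harvest from equal numbers of cells, and verify depletion by ELISA with several independent siRNAs. Poor silencing or a sparse culture would distort the selection.

2. Put undiluted and 1:20 samples of every knockdown and non-silencing medium in the same run, with serum-free wells for reference. U87 medium triggers ERK even at 1:50, and IL-8 silencing reduces its effect on permeability at 1:20. Other candidates are not known to need dilution, but the wells cost far less than a missed target.

3. Starve the responders, then take phospho-ERK at 5 minutes and flux of 40 kDa FITC-dextran (1 mg/mL) at 1 hour. Capture VE-cadherin between 5 and 15 minutes, as junctions are largely restored by half an hour.

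4. Give each strength its own column in the selection table, scored against the equally diluted control. This shows reviewers what any negative rests on. A clear undiluted effect is enough to make a candidate eligible.

5. Where only the diluted column shows an effect, supplement that knockdown medium with recombinant protein to match the diluted control. Silencing might have weakened secretion generally, and a full rescue ties the gap to the candidate at that dose.

6. Where both columns are negative, try titrating until the control gives a submaximal response, because 1:20 could still be saturating. If no gap opens, use a neutralising antibody as an independent test. For IL-8, preincubate the medium with 2 µg/mL.

7. Choose the two targets from candidates supported by a clear undiluted effect, a rescued effect in diluted medium, or neutralisation. Shelve those that remain negative after step 6.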